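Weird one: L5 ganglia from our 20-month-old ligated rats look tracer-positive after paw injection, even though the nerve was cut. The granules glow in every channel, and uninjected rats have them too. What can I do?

That's almost certainly lipofuscin, the autofluorescent pigment that accumulates in aging neurons. Granules that glow in every channel in uninjected rats are typical, so this signal is no evidence that your transection failed.

1. Quench it with 0.1% Sudan Black B in 70% ethanol, freshly filtered, for 5 to 10 minutes after any immunostaining. Rinse in PBS without detergent and use an aqueous mountant. TrueBlack is a good alternative with less far-red background.
2. If your tracer is DiI or another lipophilic dye, avoid ethanol, including standard TrueBlack. Try 1 to 5 mM copper sulfate in 50 mM ammonium acetate, pH 5, for 10 to 30 minutes.
3. If quenching costs too much signal, use spectral unmixing, or image a channel your tracer doesn't emit in and mask the granules visible there. Masking may also rescue your existing images.

Test the treatment first on spare sections from an uninjected old rat and from L4 on an injected side. The former should go dark while the latter keeps its tracer. Then set your counting threshold from age-matched, ligated, uninjected ganglia at identical settings.

For future cohorts, CTB detected with DAB avoids fluorescence altogether, although injury changes which neurons take it up. If any L5 cells still show tracer-specific labeling after cleanup, inspect the ligation site for regrowth or spared fibers.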